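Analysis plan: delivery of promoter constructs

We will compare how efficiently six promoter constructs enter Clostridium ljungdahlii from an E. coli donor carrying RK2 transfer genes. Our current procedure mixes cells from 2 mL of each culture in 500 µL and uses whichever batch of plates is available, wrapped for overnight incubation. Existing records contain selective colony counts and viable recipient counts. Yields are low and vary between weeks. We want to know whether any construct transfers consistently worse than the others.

We will standardise moisture before ranking constructs. Wet matings yield fewer transconjugants, probably because free liquid keeps cells from staying in contact. Averaging the existing records could therefore attribute a plate batch's effect to a promoter.

Because transfer reaches only a few recipients per million, each mating will use about 40 mL of recipient at OD600 0.2–0.3 and 40 mL of washed donor, concentrated together to about 100 µL. Plates will stand unsealed and inverted at 37 °C for two days and then be made anaerobic. The spread mixture will dry completely during 12–20 hours of unwrapped anaerobic incubation at 37 °C. Recovered cells will be embedded in selective low-melting agarose.

The size of the drying effect is poorly established, so we will first divide one mixture between fresh and dried plates at 100 and 500 µL, with equal cell numbers, in triplicate. The outcome will be transconjugants divided by viable recipients, each corrected for dilution and volume plated. All constructs will then be compared under the best condition, with the older records reported separately.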